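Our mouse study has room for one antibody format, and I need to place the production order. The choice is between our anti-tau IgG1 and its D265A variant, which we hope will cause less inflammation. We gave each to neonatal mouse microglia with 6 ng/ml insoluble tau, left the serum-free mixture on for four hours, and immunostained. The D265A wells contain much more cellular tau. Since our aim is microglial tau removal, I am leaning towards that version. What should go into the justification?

The customary argument says that more tau inside microglia means better removal, but it ignores degradation. D265A largely abolishes Fcγ receptor binding, and its complexes apparently still enter cells while being cleared poorly. Such a variant can leave about twice the control staining, whereas an effective parent may leave about half. Your images may well favour the parent, so settle this before ordering.

1. Put both formats on the same plates with matched isotype, tau-only and untreated controls. Cover 0.01–10 µg/ml, allowing 30–45 minutes at 37°C for binding to tau first.
2. Sample several times and select one with control staining well above background. Do not treat the earliest as uptake alone.
3. Using a non-mouse detection antibody to a remote epitope, obtain S, the tau spot area above background per living cell.
4. Work out R = S(format)/S(isotype) separately for three preparations, and compare 1 − R across doses. Base the decision on this number. A positive value means net lowering, and a negative one means tau is building up.
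5. Pretreat cells with anti-CD16/CD32 from 1.5 hours before adding the parent complexes, titrating up to about 3 µg/ml. Staining should climb towards the D265A level. Because the formats share variable domains, their difference already argues against masking.
6. Titrate chloroquine or bafilomycin A1, starting an hour early, with and without antibody. Recovery of signal supports a lysosomal route, but basal degradation is inhibited too, so it gives no clean uptake figure.
7. Follow pHrodo-labelled antibody into acidic compartments, including antibody alone since it is also internalised. Assay tau remaining in the medium if you plan to discuss uptake.

If the parent lowers tau and blockade reverses that, order the parent for a study of microglial clearance. Inflammation needs its own measurements. State in the justification that the mechanistic evidence is sparse, and that losing an epitope in culture does not prove full degradation or benefit in mice.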